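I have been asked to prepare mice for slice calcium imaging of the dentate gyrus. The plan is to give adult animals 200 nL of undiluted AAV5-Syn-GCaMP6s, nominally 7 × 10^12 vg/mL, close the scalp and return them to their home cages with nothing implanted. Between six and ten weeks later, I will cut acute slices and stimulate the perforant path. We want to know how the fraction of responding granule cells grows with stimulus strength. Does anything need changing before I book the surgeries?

Whether a dentate calcium recording comes from a healthy mouse depends on which indicator was delivered, and how much of it reached the granule cells. Full-dose AAV9-CaMKII-GCaMP6s, meaning 200 nL at 10^13 vg/mL or more, causes repeated generalized seizures and some deaths. The indicator makes granule cells more excitable, which is the likeliest reason for the seizures. Without an implant they cluster at weeks 6–8, within my slicing period, so with that vector I would switch to GCaMP6f or dilute fiftyfold.

My tube, however, contains AAV5-Syn-GCaMP6s. At this dose, in mice without an optical implant, it causes almost no seizures over twelve weeks, and all my animals will be used by week 10. I am relying on the whole preparation here, since the promoter alone is no protection. Synapsin-driven GCaMP6s causes repeated seizures when it is targeted to granule cells with Cre-dependent AAV1. The fiftyfold dilution belongs to the AAV9 recipe, and applying it here would cost me brightness for no good reason.

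That leaves the ordinary procedure.

1. I will confirm the serotype, construct and titer on the label, then inject 200 nL slowly and let the pipette rest before withdrawing it.
2. I will give routine postoperative care and record each injection date.
3. At six to ten weeks, I will cut slices, let them recover and choose fields with healthy, labeled granule cells.
4. I will record a baseline and deliver the same series of stimulus strengths to every slice.
5. For each cell, I will subtract background and calculate ΔF/F as (F − F0)/F0, where F0 is its prestimulus fluorescence.
6. I will apply one response threshold throughout and plot the responding fraction against stimulus strength, summarizing by mouse.

I am booking the surgeries with the undiluted stock, as planned.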